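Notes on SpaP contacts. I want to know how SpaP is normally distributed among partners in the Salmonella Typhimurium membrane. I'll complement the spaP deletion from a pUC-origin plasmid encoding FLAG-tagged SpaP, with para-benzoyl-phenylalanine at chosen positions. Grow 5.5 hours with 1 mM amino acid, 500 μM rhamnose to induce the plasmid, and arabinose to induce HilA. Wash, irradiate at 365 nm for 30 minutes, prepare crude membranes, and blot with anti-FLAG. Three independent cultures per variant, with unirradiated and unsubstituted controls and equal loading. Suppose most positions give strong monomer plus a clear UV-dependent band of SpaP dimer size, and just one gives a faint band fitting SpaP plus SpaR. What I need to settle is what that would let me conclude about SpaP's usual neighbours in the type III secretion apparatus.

My first thought is that a UV-dependent band of dimer size means SpaP lies next to SpaP. That is plausible, since the export gate holds five SpaP and one SpaR. But I need to ask which SpaP molecules my blot is showing me.

A pUC plasmid runs to hundreds of copies, and I'm inducing it for hours, while SpaQ, SpaR and the other partners come from the chromosome. HilA raises their expression, but even tens to a hundred machines per cell would hold only roughly a few hundred SpaP molecules. Incomplete amber suppression will lower my yield, yet I can't count on it cancelling that gene dosage. A substantial excess is likely, and crude membranes collect all of it. Surplus hydrophobic SpaP can associate with itself and crosslink, while only the assembled minority has SpaR beside it. That would give just this pattern, with dimers at most positions. My unirradiated and unsubstituted controls would still look perfect, and restored secretion would only show that some SpaP assembled.

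I also can't read band strength as partner abundance. Crosslinking depends on local geometry and chemistry, so strong monomer needn't mean unpartnered protein, and a faint band needn't mean a rare contact. Even in a normal gate, only one of five SpaP copies would present a given face to SpaR. Size alone leaves both partners' identities provisional, too.

So I could conclude that SpaP probably contacts itself under these expression conditions, and possibly SpaR at one position. I couldn't infer its normal distribution among partners, or that these dimers come from the apparatus, because much of the signal probably comes from unassembled excess. I'd move the tagged amber alleles to the chromosome or a low-copy plasmid matched to native levels, examine crosslinks in purified needle complexes or complexes resolved on native gels, and confirm SpaR with a second tag.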